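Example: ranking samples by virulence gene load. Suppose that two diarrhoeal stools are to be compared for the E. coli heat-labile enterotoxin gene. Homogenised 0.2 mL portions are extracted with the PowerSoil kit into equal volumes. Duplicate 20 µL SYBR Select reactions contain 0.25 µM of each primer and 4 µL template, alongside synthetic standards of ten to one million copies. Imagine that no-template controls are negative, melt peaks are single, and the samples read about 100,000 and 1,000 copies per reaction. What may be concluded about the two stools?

I start with the fact that this kit was developed for soil. It relies on bead beating to open cells and on chemistry that removes inhibitors before the DNA binds to silica. Does diarrhoeal stool suit that? E. coli lyses readily, the method recovers plasmid DNA carrying the toxin gene, and homogenised liquid can be portioned reproducibly.

Could bile salts or polysaccharides survive and depress one reading? Some might, especially with template making up a fifth of the reaction, and neither clean blanks nor single melt peaks exclude that. But erasing a hundredfold difference requires a delay of about 6.6 cycles in one extract alone. After inhibitor removal, I think that is unlikely, although a smaller bias is possible. A tenfold dilution, which should shift each curve by about 3.3 cycles, would check this if I needed a precise ratio.

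I also consider what the copies represent. Water content and plasmid copy number can vary, so equal volumes need not contain equal solids, and gene copies are not cell counts. That limits the units I can use without disturbing a ranking by gene concentration. Both readings sit comfortably within the standards.

I would conclude that both stools contain the heat-labile enterotoxin gene, and that the first has roughly a hundred times more copies per millilitre. Assuming a 100 µL eluate, that is roughly ten million versus a hundred thousand copies per millilitre, before extraction losses. It does not establish toxin production or the cause of either illness.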